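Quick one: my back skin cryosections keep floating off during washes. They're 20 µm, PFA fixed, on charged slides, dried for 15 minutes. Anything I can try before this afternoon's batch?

Dry them longer, as 15 minutes is short for 20 µm fixed skin. Give them one to two hours at room temperature, ideally under a fan, or 30 to 60 minutes at 37°C, in the dark if they carry a fluorescent reporter.

1. Wash gently, with slides lying flat inside a hydrophobic barrier. Pipette buffer beside the tissue, skip the shaker and keep Triton to about 0.1%.
2. If your antigens tolerate it, fix the dried sections onto the slide with 4% PFA for five to ten minutes.
3. Use a fresh box of charged slides for anything still to be cut, and pick sections up flat, since lifting starts at folds.

Test one spare slide through the washes first. If it still lifts, dry the rest overnight, or recut at 10 to 12 µm onto gelatin-coated or Superfrost Plus Gold slides.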